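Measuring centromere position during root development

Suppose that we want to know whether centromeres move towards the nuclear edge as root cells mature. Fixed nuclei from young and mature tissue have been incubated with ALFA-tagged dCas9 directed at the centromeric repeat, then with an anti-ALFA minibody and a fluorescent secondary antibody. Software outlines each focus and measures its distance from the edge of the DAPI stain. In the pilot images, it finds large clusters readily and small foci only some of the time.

Distances can be measured only for foci that are detected, so dim staining biases the answer towards large clusters. Lowering the threshold admits noise. The better remedy is to obtain more light from each bound protein, and this depends chiefly on its number of tags.

With two antibody layers, three adjacent tags perform about like one. Signal then rises nearly in proportion up to twelve. A cautious design with three per terminus therefore yields about half the brightness of six per terminus. Twelve per terminus gives weaker labelling and higher background, while short linkers contribute no measurable brightness.

1. Express a protein consisting of six ALFA tags, dCas9, six ALFA tags and a C-terminal histidine tag. Join the ALFA copies with five-residue glycine-serine linkers.
2. Load it with guide containing Atto550-labelled tracrRNA. Bind the complex to nuclei, wash, post-fix and block.
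3. Incubate with rabbit Fc minibody, diluted 1:500 in 1% BSA/PBS, for one hour at 37°C in a humid chamber. Wash in PBS three times for five minutes.
4. Incubate with Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C. Wash, dehydrate, air-dry and mount with DAPI.
5. Verify that green foci overlie red foci, and titrate the antibodies against a control lacking guide.
6. Compare the new and pilot proteins at equal concentrations in 25 to 50 nuclei each. Use relative signal = (green foci − green background) / (red foci − red background), sampling background within the nucleus but outside foci. Examine raw brightness and background too, because the ratio can conceal poor binding.
7. Once small foci are detected reliably in both tissues, measure their distances from the edge.

These expectations rest on limited evidence from an abundant plant repeat, which makes step 6 necessary. They should not be assumed for single-copy loci or living cells.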